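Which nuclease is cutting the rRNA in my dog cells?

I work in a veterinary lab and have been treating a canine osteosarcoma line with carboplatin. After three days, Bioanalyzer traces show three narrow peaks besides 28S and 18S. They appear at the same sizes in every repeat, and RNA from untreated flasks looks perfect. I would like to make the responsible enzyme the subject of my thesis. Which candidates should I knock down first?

Best answer: Before ordering knockdown reagents, run a Mycoplasma PCR on the cultures that gave you those traces.

Chemotherapy in clean mammalian cells typically produces a broad spread of fragments between 28S and 18S and below 18S. Infection can turn that spread into a few crisp peaks. Your repeats cannot rule this out, because flasks from one stock share its contaminants, and infected cells can yield perfect RNA until they are treated.

If the PCR is positive, obtain clean cells, or cure yours and retest them. Then repeat the treatment at several doses and times, extracting untreated controls alongside. If the peaks give way to a smear, infection is implicated. Don't discard that smear as a bad prep. When it grows with exposure and the controls stay intact, it is probably the real response.

Direct evidence for this effect is narrow and may not extend to your dog line, so you need your own comparison. Apoptosis and antiviral responses can also give discrete fragments. If the peaks persist in clean cells, the enzyme is worth chasing.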